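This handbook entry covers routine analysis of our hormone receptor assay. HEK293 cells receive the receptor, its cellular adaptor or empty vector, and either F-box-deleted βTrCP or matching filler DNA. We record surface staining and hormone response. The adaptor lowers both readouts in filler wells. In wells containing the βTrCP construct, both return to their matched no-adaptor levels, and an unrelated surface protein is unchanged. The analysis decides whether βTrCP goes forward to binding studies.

Data like these arise when truncated βTrCP occupies its binding sites but cannot recruit the remaining SCF machinery, so downregulation stops.

The construct is troublesome when it fails to rescue, since a dependent target can stay suppressed at every dose while a control recovers. That outcome calls for a double paralog knockout, separate add-backs, and comparison of wild-type adaptor with a ligase-binding mutant that may also lose other partners. Our receptor is itself rescued, so the ordinary analysis applies.

1. Divide each no-adaptor readout by its matching adaptor readout. This accounts for baseline changes caused by the construct.
2. Summarize the ratios across independent transfections. A fall toward one measures how much adaptor activity was blocked.
3. Report staining and hormone response together, because recovered protein is not always functional.
4. Show the unrelated protein, because its stability argues against a general trafficking disturbance.
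5. Advance βTrCP to binding studies. Rescue is sufficient for that decision, although it neither identifies the relevant paralog nor proves that the receptor is directly ubiquitinated.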